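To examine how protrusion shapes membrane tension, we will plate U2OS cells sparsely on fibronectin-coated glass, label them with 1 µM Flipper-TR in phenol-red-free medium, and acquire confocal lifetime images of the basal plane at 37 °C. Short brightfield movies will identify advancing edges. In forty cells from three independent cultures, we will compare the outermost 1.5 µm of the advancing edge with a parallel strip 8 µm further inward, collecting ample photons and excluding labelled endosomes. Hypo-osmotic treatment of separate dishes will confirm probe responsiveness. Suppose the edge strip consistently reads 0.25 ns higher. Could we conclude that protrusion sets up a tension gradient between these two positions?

Let's start with the size of the signal. With ample photons and consistency across three cultures, we can resolve 0.25 ns, and we have excluded endosomes. Could a tension gradient persist over 8 µm? A free bilayer would equalise almost immediately, but cytoskeletal anchors greatly slow membrane flow, so we cannot reject the idea on those grounds.

Now we draw the cell from the side. A lamellipodium is roughly 0.1 to 0.2 µm thick, while our confocal section is nearly 1 µm deep. At the edge, we therefore collect the upper and lower membranes about equally. Further inward, the cell may be a micrometre or more thick, and we collect mainly the lower one. If the free upper membrane read 0.5 ns longer than the adherent one, that change in mixture could supply our entire signal with no gradient along either surface. The 0.5 ns is illustrative, but is it unreasonably large?

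Flipper-TR senses lipid packing, and its lifetime differs by a nanosecond or more between ordered and disordered membranes. A modest difference in composition could thus produce that offset, or directly produce 0.25 ns between our strips. Would diffusion erase it? At about 1 µm²/s, lipids cover 8 µm in tens of seconds, comparable to the timescale of protrusion and trafficking, and adhesions can maintain local order for longer. We cannot assume uniform composition.

Our osmotic control shows that the probe responds when cells swell, but it cannot tell us what causes a difference between two places in an untreated cell. And because we sample only advancing edges, we don't know whether any thin edge would read the same.

We would therefore report a longer Flipper-TR lifetime at advancing edges and stop there. The risk that geometry or lipid composition accounts for all of it is too substantial to conclude that protrusion sets up a tension gradient.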